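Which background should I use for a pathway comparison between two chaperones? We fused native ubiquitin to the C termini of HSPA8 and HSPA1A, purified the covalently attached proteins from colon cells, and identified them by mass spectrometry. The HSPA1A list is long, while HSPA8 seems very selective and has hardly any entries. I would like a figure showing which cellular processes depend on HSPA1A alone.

No choice of background will rescue that figure. Remake both fusions with K48R ubiquitin and repeat the purifications first. Wild-type ubiquitin can wipe out the signal from HSPA8 (HSC70) while sparing HSPA1A (HSP70), so shared pathways would appear exclusive to HSPA1A. Chains built on lysine 48 probably send the bait and its captives to the proteasome, although that mechanism is unproven and the evidence covers one cell line. Check that the rebuilt HSPA8 recovers HOP, HIP and HSP90, and then compare pathways using only the new lists.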